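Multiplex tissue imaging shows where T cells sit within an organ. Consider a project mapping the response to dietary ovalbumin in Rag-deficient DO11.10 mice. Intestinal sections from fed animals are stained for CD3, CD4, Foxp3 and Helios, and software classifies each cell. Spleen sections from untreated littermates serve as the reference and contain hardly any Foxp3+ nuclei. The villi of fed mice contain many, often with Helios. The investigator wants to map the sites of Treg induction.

The reference sections come from a different organ than the experimental ones. In this strain, that difference alone can produce the whole contrast. Mice never given ovalbumin can have essentially no thymic Tregs and very few splenic ones, yet exceed wild type in the Foxp3+ share of intestinal CD4+ T cells. Since normal lamina propria contains roughly 10–30%, an assumed baseline below 1% could be wrong more than tenfold. The probable explanation is cross-reactive food or microbial antigen in an environment rich in TGF-β and retinoic acid. A microscope detects these cells just as a cytometer does.

The essential step is to image untreated intestine. Match the segment, staining and classification thresholds, score epithelium and lamina propria separately, and include wild-type sections for scale. The evidence for this background is limited and laboratories report mixed results, so these sections are also the test of whether it exists locally.

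Next, control the food. Rear animals on chow or purified casein diet, ideally from before weaning, and compare each ovalbumin group with the same base diet alone. Purified diet lowers the background but still needs its own baseline. Report cells per square millimeter alongside percentages, because a villus with few T cells can be proportionally rich in Tregs.

Then establish identity. Confirm the transgenic receptor, by flow cytometry if necessary, and look for absence from thymus and reduction on purified diet. Helios-positive nuclei do not demonstrate thymic origin, and neither would Neuropilin-1 or Treg-specific demethylation. CD101 is common on background cells but cannot identify them alone.

To map newly converted cells, transfer sorted naive Foxp3-negative cells into congenically marked hosts and image the donor marker. Alternatively, deplete Tregs using a Foxp3-driven diphtheria toxin receptor and confirm intestinal depletion before feeding. Finally, challenge the animals with antigen before describing them as tolerant, since a well-populated section does not show protection.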